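Seeing a tagged fungal protein in the right compartment, a hurried reader might pronounce it functional. Yet a small secreted protein can arrive there inactive, even when a relative that does the same job tolerates the very same tag. The difference remains unexplained.

Haste can also make cells seem to lack a receptor for the brain protein Tau. Attach a labelling enzyme to Tau's front end and binding can disappear, probably because a contact region is hidden. Attach it to the back and binding is evident. Both results depend on the particular fusion that someone chose to make.

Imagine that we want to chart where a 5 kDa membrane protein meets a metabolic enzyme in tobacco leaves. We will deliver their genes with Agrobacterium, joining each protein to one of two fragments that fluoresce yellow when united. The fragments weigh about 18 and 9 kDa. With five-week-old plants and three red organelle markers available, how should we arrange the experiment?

Either label is bigger than one of the molecules being followed, and so large an addition can alter what its bearer touches. As with the fungal protein, a plausible picture cannot certify normal behaviour. As with Tau, one end may need to stay exposed, here to guide delivery. A single design could erase a real meeting place from our chart or add a false one.

Indeed, exchanging the two fragments can keep the glow but change the organelles that display it, probably by masking a targeting signal. How often this happens is unknown. We should therefore image both arrangements against every marker, six mixtures plus controls, and then tag the small protein's opposite end. Because abundance also affects location, we should start with a dilute bacterial suspension, at a total optical density of about 0.3 at 600 nm, and vary it. Where designs disagree, we should report each and look for the untagged protein with antibodies.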